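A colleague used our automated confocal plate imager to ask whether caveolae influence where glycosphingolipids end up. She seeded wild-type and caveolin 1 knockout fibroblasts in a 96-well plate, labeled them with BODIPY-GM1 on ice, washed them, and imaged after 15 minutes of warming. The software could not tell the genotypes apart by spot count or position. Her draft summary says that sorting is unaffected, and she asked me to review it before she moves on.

Images taken minutes after labeling probably reflect mostly other entry routes, because caveolae bud slowly and carry little of the traffic. These wells could therefore match even if the knockouts missort lipid after hours of excess. Imaging more cells will not fix that, and extending the chase supplies no additional lipid. I recommend a new plate.

1. Keep 5 µM albumin-complexed BODIPY-GM1 on the cells for a full 3 hours at 37 °C. This is the change that matters most.
2. Wash, and chase in probe-free medium for 1 hour at 37 °C. Add 20 nM LysoTracker Deep Red near the end and image live, staggering wells to keep their timing equal.
3. Have the software subtract background and divide each cell's BODIPY intensity within the LysoTracker mask by its whole-cell intensity. Repeat with one channel shifted by more than a spot's width to estimate chance overlap.
4. Measure total retained probe in parallel wells by flow cytometry.
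5. Retain cold-only and 15-minute wells as controls. Their agreement argues against unequal labeling or early trafficking.

Loaded wild-type cells should show a perinuclear pool, which needs a marker before she calls it Golgi. Knockouts should largely lose it, develop bright LysoTracker-positive spots, and retain more probe.

If they do, she should exclude a dye artifact by loading 5 µM unlabeled GM1 with 0.2% albumin for 3 hours and seeking inclusions with 0.5 µM Nile red or electron microscopy. Probe metabolism on thin-layer chromatography and cleavage of a cathepsin substrate should be similar between genotypes.

The evidence is largely qualitative, comes from immortalized mouse fibroblasts, and is mixed across labs. She should check it in several clones and ideally restore caveolin 1. Even a clear difference would not establish altered initial uptake or a defect at normal lipid loads.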